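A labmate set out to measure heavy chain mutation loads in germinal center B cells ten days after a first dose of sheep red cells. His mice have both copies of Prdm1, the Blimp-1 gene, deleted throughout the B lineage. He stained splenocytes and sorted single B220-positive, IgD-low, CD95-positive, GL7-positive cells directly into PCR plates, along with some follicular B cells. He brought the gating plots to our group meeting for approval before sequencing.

The conventional gate is appropriate for these animals. The reason to question it in other mice is that germinal center cells appear to give up GL7 as Blimp-1 accumulates and they become plasma cells. A search for mutated Blimp-1-expressing cells then has to extend into the GL7-low region, using a reporter to keep bright cells and exclude dim, largely germline ones.

His B cells have no functional Blimp-1 gene. They cannot form that Blimp-1-bright population, so there is no such fraction to recover. Relaxing the GL7 requirement would only risk mixing activated cells from outside germinal centers into his sample and lowering the apparent mutation load.

He should go ahead with the plates he has. He should keep in-frame sequences without premature stops and assess only bases with quality scores of at least 30. For each cell, he should divide the germline mismatches by the bases assessed and multiply by 100. The follicular cells he collected will show how much of that value comes from amplification and sequencing error.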